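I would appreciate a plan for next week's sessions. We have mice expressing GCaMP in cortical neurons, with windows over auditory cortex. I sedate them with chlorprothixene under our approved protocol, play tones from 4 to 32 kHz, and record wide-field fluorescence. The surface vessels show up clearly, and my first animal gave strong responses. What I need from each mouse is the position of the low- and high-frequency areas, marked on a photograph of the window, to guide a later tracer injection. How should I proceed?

You can keep your sedation. Chlorprothixene becomes a problem when the outcome is arteriolar dilation, which it can nearly eliminate even though wide-field calcium responses look almost normal. For that measurement, in mice that could not be awake, I would use about 1% isoflurane without it and stay below roughly 1.5%. Your outcome is the location of a neuronal calcium signal. The vessels serve only as landmarks, and they do that whether or not they dilate.

1. Give the usual dose, keep the mouse warm, monitor its breathing, and start at a consistent time after injection.
2. Photograph the surface vessels, then leave the camera and head position unchanged.
3. Play calibrated tones in random order at a moderate level, since very loud tones spread activation and blur frequency boundaries. About 20 repeats per frequency is a reasonable start. Include silent trials, and let fluorescence return to baseline between sounds.
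4. Correct any image motion and average the repeats for each frequency.
5. For each pixel, calculate ΔF/F = (F − F0) / F0, where F0 is the mean fluorescence just before the tone and F is the mean in a short window after onset.
6. Keep pixels whose responses clearly exceed silent-trial variation, and label each with the frequency that drives it best.
7. Overlay that map on the photograph and mark your injection sites relative to vessel branch points.

Evidence on this sedative's effects is sparse and differs between labs, so confirm the maps in your own hands. Build one from odd trials and another from even trials, and check that both show an orderly frequency gradient with the same target positions. If they agree, go ahead with the injections. There is no need to change drugs or add a vessel diameter pilot for this job.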